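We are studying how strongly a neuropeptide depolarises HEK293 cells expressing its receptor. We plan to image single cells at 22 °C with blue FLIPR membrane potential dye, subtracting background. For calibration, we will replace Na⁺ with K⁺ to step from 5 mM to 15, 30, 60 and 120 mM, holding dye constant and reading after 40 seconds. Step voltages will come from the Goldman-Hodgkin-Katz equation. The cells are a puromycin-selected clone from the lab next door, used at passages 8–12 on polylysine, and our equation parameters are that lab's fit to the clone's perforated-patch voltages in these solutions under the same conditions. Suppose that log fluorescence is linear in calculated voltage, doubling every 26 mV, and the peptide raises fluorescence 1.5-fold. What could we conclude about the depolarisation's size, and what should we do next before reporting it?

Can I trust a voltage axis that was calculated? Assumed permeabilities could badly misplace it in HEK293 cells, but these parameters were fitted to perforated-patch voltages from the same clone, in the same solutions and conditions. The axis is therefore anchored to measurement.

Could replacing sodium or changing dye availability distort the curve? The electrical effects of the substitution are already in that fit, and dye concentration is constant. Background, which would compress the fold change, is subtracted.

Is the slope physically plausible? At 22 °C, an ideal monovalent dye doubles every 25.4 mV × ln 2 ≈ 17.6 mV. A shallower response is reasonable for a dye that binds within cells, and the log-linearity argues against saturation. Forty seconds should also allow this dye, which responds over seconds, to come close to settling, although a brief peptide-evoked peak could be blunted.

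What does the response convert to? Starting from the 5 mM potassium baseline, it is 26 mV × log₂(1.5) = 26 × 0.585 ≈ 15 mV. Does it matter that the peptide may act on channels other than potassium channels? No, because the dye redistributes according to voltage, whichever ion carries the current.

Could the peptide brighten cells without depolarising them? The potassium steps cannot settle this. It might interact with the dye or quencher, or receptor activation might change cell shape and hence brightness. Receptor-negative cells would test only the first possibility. The second can be judged from the images already planned, since cells that round up or move would be visible in single-cell recordings. Nothing described so far suggests either artefact.

Is there anything left that needs an electrode? The job of patching would be to tie fluorescence to real voltages, and the neighbouring lab has already measured those voltages in this clone, in these solutions, under the same conditions. A 1.5-fold rise is less than one doubling, so it should lie well within a calibration that extends to 120 mM potassium. New recordings would add considerable work with no specific doubt to resolve.

I would conclude that the peptide depolarises these cells by about 15 mV at 22 °C, on the timescale the dye can follow. Before reporting, I would repeat the measurement on independent cultures with the everyday vehicle and receptor-negative controls. I would then convert each cell against its own baseline, give the mean with its uncertainty across experiments, and state that the voltage scale comes from the perforated-patch fit for this clone. I am confident of the approximate size and would keep the calibration as it stands.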